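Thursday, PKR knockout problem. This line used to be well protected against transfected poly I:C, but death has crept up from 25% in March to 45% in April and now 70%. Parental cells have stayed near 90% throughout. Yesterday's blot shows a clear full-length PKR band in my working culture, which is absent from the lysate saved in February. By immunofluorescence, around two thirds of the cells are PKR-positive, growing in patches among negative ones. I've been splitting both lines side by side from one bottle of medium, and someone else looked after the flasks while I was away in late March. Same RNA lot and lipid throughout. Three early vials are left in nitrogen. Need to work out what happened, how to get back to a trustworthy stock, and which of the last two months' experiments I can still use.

Most likely parental cells got into my knockout and are taking over. Two thirds dying at 90% and the rest at 25% gives about 68%, which fits. Shared medium or a late March slip could explain it, but I can't date it yet. Outgrowth of residual unedited cells is next likeliest.

1. I'll save DNA, lysate and frozen cells from the working culture, then retire it and the shared medium.
2. I'll sequence the target site against early stock. Wild-type alleles appearing only now favour mixing, while an in-frame allele suggests an escaping subclone. STR profiling won't distinguish them.
3. I'll thaw one vial, preferably February or earlier, and check genotype, mycoplasma, poly I:C protection and PKR by blot and staining, after overnight interferon to expose rare positives.
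4. If it's clean, I'll bank ten vials. Otherwise, I'll single-cell clone it and validate two or three clones.
5. Each line gets its own medium and hood session, with monthly PKR staining.

April onwards needs repeating. March stays provisional, since even 25% could include some parental cells, and I'll keep experiments whose saved lysates or coverslips test negative. Parental-only results stand, provided that culture stains uniformly positive. Anything destined for a figure gets repeated first.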